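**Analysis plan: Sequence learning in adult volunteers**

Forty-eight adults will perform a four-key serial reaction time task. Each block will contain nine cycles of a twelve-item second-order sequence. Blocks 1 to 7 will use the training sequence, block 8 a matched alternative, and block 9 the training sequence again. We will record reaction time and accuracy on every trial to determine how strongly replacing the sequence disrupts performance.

We expect adaptation to begin within two or three cycles of block 8, and readjustment to occupy a similar stretch of block 9. Because both would reduce the conventional contrast with neighbouring blocks, our primary outcome will be initial cost.

1. We will plot the group curve of participants' median correct reaction times for every cycle of blocks 7 to 9.
2. E will denote a block's median for trials 3 to 26, excluding the two unpredictable openers. L will denote its median for trials 85 to 108.
3. Initial cost will be E8 − L7, or E8 − E7 if training shows rest or warm-up effects.
4. Adaptation will be (E8 − L8) − (E7 − L7).
5. Recovery will be scored likewise for block 9. Any drift correction will exclude its first three cycles.
6. We will also report whole-block cost against the same baseline to estimate dilution, preferring that score if block 8 is flat.

These windows are provisional, being drawn from limited eye-tracking evidence. We will check split-half reliability before analysing individual differences, and will not interpret any score as pure sequence knowledge.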